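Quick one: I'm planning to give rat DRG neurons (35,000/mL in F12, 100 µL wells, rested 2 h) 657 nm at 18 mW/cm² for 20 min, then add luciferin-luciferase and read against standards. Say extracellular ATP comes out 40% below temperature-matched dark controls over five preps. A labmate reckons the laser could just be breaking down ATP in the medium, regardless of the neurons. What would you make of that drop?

To break down ATP, the light has to be absorbed, and ATP absorbs around 260 nm, with essentially nothing at 657 nm. An indirect route would need a photosensitiser, but F12's riboflavin absorbs blue and UV, and its phenol red barely absorbs that far into the red. Your dose of about 22 J/cm² therefore has no plausible way to destroy 40% of the ATP in the medium. Temperature is matched, and the luciferase goes in afterwards, so it is never irradiated.

If the drop is consistent across the five preps, I'd read it as a real, cell-dependent fall in extracellular ATP, through either less release or faster enzymatic breakdown.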